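What does a harvest select for, besides the thing we want? When roots are rinsed before their bacteria are counted, thick, clumping films shear away. Strains that colonize abundantly in this form are underrated, because the procedure rewards holding on as well as growing.

Position can select too. Preparing a retina for flat mounting removes part of its edge, where cells are scarce. The total falls, and the tissue that remains overstates the average density. Both procedures lose an atypical portion, changing the sample's character along with its size.

**Worked case**

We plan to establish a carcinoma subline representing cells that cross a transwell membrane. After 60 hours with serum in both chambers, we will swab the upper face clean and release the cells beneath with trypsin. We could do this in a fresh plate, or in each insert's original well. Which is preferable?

Moving to a fresh plate selects by grip, as the root rinse does, and by location, as the dissection does. The subline would start with too few cells and favour firm anchoring, which might later be misread as a hallmark of crossing.

During such long incubations, some cells pass through and then drop into the well, and the membrane gives no indication of how many. Use the original well. First save and pellet its medium, then rinse with PBS and trypsinize the floor and underside separately within it, floor first. Count viable cells from all three sources, and pool them to found the subline.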